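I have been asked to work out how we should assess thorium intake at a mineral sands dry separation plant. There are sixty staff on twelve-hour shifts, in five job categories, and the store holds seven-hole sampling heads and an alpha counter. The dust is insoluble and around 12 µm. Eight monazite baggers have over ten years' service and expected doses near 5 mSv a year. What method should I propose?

The obvious route is to sample each category's air and multiply by a standard breathing rate. But then I would be calculating what enters a person from measurements made entirely outside them. Such a calculation inherits every assumption about what the collector catches and whom it represents, and repeating it tests none of them.

Here the heads may catch half the coarse dust or less, a category mean may hide its dustiest member, and lifting bags takes more air than light work. These probably help explain why bioassay in mineral sands workers can imply three to four times the recorded intake. I could end up reassuring the very people who need protection.

So I'll propose air sampling for everyone, checked by bioassay in the eight baggers. I'll choose a head validated for this particle size, correct for alpha self-absorption, sample the baggers individually and repeatedly, and use 1.7 m³/h where their work proves heavy. After confirming that the predicted signal clears detection limits and unexposed controls, I'll collect repeated 24-hour urines for ICP-MS. Each background-corrected result, divided by the ICRP Type S prediction for 1 Bq/day over that worker's service, gives an intake to compare with air estimates for the same years.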